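**Bead amount in on-bead RNA digests**

One way to measure what a tRNA carries is to capture it with a biotinylated probe, digest it on streptavidin beads with RNase A, and detect the released acyl-adenosine by LC-MS. Extra beads look like a harmless safety margin. But in a digest of about 20 µl, doubling beads that are already rated to bind all the probe costs about 60% of the signal. Adding beads to rescue a weak signal then makes it worse, and unequal bead amounts can pass for differences in charging.

The cause is unknown. Extra beads might hinder cleavage, or they might retain the released product. An internal standard added after bead removal corrects for neither.

**What to do**

Start with beads whose rated capacity just covers the probe. For 500 pmol of probe, 0.5 mg of beads rated to bind 625 pmol gives nearly three times the signal of 1 mg. This is a working amount, not a known optimum.

Check your own setup by splitting one RNA preparation between a mass that just covers the probe and twice that, in replicate. Keep whichever gives more normalized signal.

For more signal, add RNA. Going from 250 to 500 µg of total RNA buys about 75% more, though gains beyond that aren't established.

This procedure works:

1. Hybridize 250 µg of total RNA with 500 pmol of probe in 500 µl of 2× SSC, pH 4.8, for one hour at 50°C. Cool, capture on 0.5 mg of beads, and wash.
2. Resuspend in 10 µl of the same buffer. Add 11 µl of RNase A (1.51 U/µl in 200 mM sodium acetate) for ten minutes at room temperature. Quench with 2.2 µl of 50% trichloroacetic acid for ten minutes.
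3. Centrifuge for ten minutes at 21,000 × g. Record the supernatant volume, since beads carry over variable amounts of wash buffer. Add internal standard to a fixed aliquot.
4. Sum the 2′ and 3′ isomer peak areas, divide by the standard's area, and multiply by total supernatant volume over aliquot volume.

Controls without RNase or with an unrelated probe should give no product.

**Where it applies**

The penalty is established only for *E. coli* phenylalanine tRNA, with one magnetic bead product at these two masses. Whether it extends to other beads or tRNAs, larger digests, or RNA eluted before digestion is open, so run the comparison there too.

Start with just enough beads for the probe, raise RNA input if signal is weak, and hold both fixed across the samples you compare.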